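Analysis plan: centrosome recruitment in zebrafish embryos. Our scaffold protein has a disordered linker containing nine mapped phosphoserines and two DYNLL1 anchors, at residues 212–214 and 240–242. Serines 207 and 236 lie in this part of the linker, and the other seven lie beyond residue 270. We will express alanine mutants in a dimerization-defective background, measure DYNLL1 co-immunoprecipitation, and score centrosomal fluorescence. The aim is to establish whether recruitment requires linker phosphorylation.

The main construct will change only the seven distant serines. DYNLL1 grips more than its anchor, so alanine even five residues upstream can weaken binding and mimic a need for phosphate. We will therefore protect each anchor, at least five preceding residues, and a small downstream margin.

S207A and S236A will be tested separately and together, because small defects accumulate across motifs. Binding and recruitment will be compared with parent and anchor-disabled controls, all dimerization-defective. Recruitment loss accompanied by even partial binding loss will not be attributed to phosphorylation without further evidence.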